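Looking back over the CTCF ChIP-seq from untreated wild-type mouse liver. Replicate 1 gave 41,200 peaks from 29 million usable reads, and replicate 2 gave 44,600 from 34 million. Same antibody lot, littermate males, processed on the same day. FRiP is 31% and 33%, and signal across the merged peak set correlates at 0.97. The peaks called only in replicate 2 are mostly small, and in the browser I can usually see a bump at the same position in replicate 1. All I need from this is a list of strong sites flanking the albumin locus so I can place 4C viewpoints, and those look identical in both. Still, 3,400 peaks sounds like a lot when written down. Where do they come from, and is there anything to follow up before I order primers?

Nothing is wrong, and you can order the primers. The extra peaks are almost certainly weak CTCF sites sitting near the calling threshold. Replicate 2 has about 17% more reads and slightly better enrichment, so more of them clear the cutoff, which is why you see the same bumps uncalled in replicate 1. An 8% difference in peak count is ordinary, and your FRiP and correlation are excellent.

For the viewpoints, I'd do the following:

1. Take the strong sites called in both replicates and note their motif orientation, since loops usually join convergent sites. Those pointing towards Alb are the natural candidates for the boundaries of its domain.
2. Choose a primary restriction fragment containing or adjoining each site, ideally about 500 to 1,500 bp. DpnII or NlaIII is the usual first cutter, and the second enzyme should leave at least 250 to 300 bp for efficient circularisation.
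3. Point the primers outwards, with the reading primer on or right beside the primary restriction site, so most of the read is captured sequence.
4. Check for repeats, strain variants and uniqueness, particularly as Alb sits beside its paralogues Afp and Afm.

Order two pairs per viewpoint and test them on a little 4C template before adding adapters, as some pairs simply amplify poorly.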